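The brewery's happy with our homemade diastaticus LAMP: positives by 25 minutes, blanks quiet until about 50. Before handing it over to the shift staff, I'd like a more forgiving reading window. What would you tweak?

I'd leave the chemistry alone at first, because you already have a usable gap. Specify a read at 35 minutes, with 30 to 40 acceptable, and make the timing automatic. If your block is programmable, follow the 35 minutes with 5 to 10 minutes at 85°C. That inactivates the usual Bst enzymes, so staff can read the tubes when they're free. Check once that your readout survives the heating and the wait.

If you can't do that and need more room, try these one at a time:

- Raise the temperature by 1 to 2°C, staying at or below about 67°C, to discourage mispriming.
- Lower magnesium by 1 to 2 mM, for example from 8 to 6, which often delays background more than true positives.
- Try 0.4 to 0.8 M betaine if you don't already use it, accepting that positives may slow too.

If those fall short, try FIP and BIP with both F1c and B1c trimmed from their 5′ ends, which often gives faster positives or quieter blanks. The best length varies, so compare four pairs spanning 12 to 17 nt per segment with your current pair at 65°C.

If tubes will wait on the bench before heating, a warm start enzyme is the most useful upgrade.

Before handover, test the window with about 20 negatives and 20 positives at the lowest level the brewery cares about, in real beer or yeast slurry, since weak samples come up later. Have the shift staff run that trial themselves, with a positive control and blank in every run, and keep finished tubes sealed.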